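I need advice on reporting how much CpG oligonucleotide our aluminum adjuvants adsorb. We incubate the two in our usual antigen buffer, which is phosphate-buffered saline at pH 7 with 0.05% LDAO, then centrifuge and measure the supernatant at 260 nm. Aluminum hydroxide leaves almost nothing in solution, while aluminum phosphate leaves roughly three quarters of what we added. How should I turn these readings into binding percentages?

First suspect your detergent. LDAO at 0.05% can apparently precipitate unbound CpG in neutral saline without visible cloudiness, and negatively charged aluminum phosphate should bind little. Labs disagree on this effect, so test your buffer.

Process aluminum-free CpG with and without LDAO exactly like your samples. Divide the blank-corrected A260 with detergent by that without it. You need both tubes because a control containing LDAO can itself lose CpG. If recovery is incomplete, reduce LDAO and repeat. Only with full recovery should you calculate bound fraction as 1 − (supernatant concentration/control concentration).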